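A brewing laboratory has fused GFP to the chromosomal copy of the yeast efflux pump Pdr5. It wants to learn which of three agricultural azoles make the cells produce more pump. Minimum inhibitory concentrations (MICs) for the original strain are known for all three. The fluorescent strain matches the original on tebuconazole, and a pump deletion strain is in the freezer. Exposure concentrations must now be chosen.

An MIC reflects the cell's background tolerance and the protection its pump adds. Call the deletion strain's MIC K, the original's P and the fusion's T. Native protection then splits into two factors:

P/K = (P/T) × (T/K).

The first is the loss caused by tagging, and the second is the protection retained. Both depend on how the altered pump handles a particular molecule, so P/T can be one for tebuconazole and severalfold higher for another azole. How often analogues diverge like this is unknown.

It follows that you must measure all three strains together on each azole. Use twofold dilutions from K to 2P, and believe a one-step difference only if it repeats.

Reporting induction requires T/K to be well above one throughout, even if P/T shows some loss. Redesign the fusion if T approaches K or you need native activity.

Because the exposed cells carry the fusion, doses must scale with T. If P/T is eight, a quarter of P is already twice T. Find each azole's useful window below T by following growth and pump level together.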